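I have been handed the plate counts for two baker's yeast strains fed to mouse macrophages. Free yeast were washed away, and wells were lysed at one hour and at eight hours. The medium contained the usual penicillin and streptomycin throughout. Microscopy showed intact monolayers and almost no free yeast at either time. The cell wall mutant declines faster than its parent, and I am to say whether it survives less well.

A hasty verdict blaming the streptomycin would throw away a usable comparison. Macrophages do drink in aminoglycosides, and over hours even a low dose can reduce intracellular bacterial counts, making the more sensitive strain look less fit. With bacteria, I would use a short kill, wash, continue without antibiotics and plate the supernatants. But these are yeast, which routine penicillin and streptomycin do not inhibit. I will divide each strain's eight-hour count by its one-hour count, compare the ratios across independent experiments, and report survival as usual.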